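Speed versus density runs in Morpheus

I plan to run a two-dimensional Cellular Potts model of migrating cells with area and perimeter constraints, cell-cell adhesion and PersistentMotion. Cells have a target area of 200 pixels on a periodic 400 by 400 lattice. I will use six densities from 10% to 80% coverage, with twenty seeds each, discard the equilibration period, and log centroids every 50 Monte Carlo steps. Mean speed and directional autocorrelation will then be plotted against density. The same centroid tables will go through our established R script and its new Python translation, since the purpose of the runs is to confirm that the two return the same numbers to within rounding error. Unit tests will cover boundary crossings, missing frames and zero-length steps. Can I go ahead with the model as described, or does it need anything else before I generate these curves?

Since both scripts receive the same centroid tables, the simulation only has to supply varied, realistic input. Any quirk in the Potts dynamics reaches R and Python alike, so a disagreement will point to how they read or process the data.

The 50-step logging interval would matter if you were interpreting the speeds physically. Very short intervals pick up centroid jitter from boundary fluctuations, while long ones cut corners off the tracks and can miss the decay of directional correlation. Here, though, both scripts should return the same value however biased it is. The same goes for incomplete equilibration, or adhesion strong enough to flatten the density curve. Longer runs or more seeds would make the curves smoother without making the comparison appreciably stricter.

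Your range gives about 80 to 640 cells per lattice over 120 runs. I would expect that to provide plenty of free movement, collisions and crowded motion, enough to expose the usual translation errors, such as a lag shifted by one, tracks grouped differently, or an average taken over steps in one script and over cells in the other. Random number differences between the languages do not affect the trajectories, because Morpheus generates them once for both.

The more plausible way to get false reassurance would be for the simulations never to trigger an awkward case. Morpheus will not normally omit frames, and exactly stationary centroids may be rare, yet missing values and undefined directions are just where R and Python defaults can differ. Crossing the periodic boundary is another such place, because it depends on how displacements are wrapped. Your unit tests already cover all three. Agreement would not exclude a mistake inherited from the R script, but your stated aim is to show that the translation is faithful, and this comparison tests that directly.

I am confident the model is adequate for that purpose. Go ahead and generate the curves as described.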